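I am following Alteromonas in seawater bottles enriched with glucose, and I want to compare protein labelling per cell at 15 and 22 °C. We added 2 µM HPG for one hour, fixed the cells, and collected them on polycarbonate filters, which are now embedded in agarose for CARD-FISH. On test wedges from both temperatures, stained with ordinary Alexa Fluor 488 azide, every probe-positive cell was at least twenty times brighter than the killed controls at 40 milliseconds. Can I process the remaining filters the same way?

Most people would simply carry on with ordinary azide and image the embedded membranes, and here that is right.

That routine causes trouble when cells are barely brighter than their surroundings, as in deep water given nanomolar HPG. Agarose and membrane background then conceal weak signals, which calls for picolyl azide, later embedding and transfer to gelatine. Your target cells, however, all stand twentyfold above the controls at both temperatures. There are no faint Alteromonas to recover, and transfer would add a chance of losing cells.

Click the remaining wedges with the same fresh mixture and timing as your test, wash, hybridise, counterstain with DAPI and mount the membranes. Process killed controls alongside them. Choose one exposure that does not saturate the brightest cells, since clipping would shrink any temperature difference.

Image at least 800 DAPI cells per replicate and set the threshold so that under 2% of killed cells pass. For each Alteromonas cell, calculate mean grey value × signal area / incubation hours, then compare temperatures using bottles as replicates.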